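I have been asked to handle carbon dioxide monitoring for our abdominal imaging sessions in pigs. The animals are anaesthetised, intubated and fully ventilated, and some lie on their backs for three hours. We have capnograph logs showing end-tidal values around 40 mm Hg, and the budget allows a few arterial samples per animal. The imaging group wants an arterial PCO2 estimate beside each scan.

Copying the logs would probably give me low values. I could treat the shortfall as fixed dilution by dead space, but in adult humans a long pause and a slow exhalation remove the whole average gap. Gas probably mixes and moves towards venous PCO2, while slow regions get time to empty. So I should change the breath I sample.

With the pig stable, passive and able to tolerate a pause, I will note the ordinary value and set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, leaving oxygen alone. I will hold end-inspiration for 10 seconds, read PCO2 at the end of the first 4-second exhalation, and restore the settings. I need a plateau and an effort-free flow trace.

In people, that reading runs 1–2 mm Hg above arterial, with a standard deviation near 3. The human evidence is thin, and I cannot assume it transfers to pigs. I will therefore draw my arterial samples just before holds and calculate the mean difference ±1.96 standard deviations for both readings, allowing for repeats within animals.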